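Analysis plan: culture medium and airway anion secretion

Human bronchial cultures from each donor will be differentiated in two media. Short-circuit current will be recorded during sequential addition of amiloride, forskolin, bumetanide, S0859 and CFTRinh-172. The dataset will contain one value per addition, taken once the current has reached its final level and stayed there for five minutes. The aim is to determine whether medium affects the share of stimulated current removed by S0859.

The analysis will use simple differences between plateaus. For each insert, percentage inhibition will be 100 × (Ib − Is)/(If − Ic), where If, Ib, Is and Ic are the settled currents after forskolin, bumetanide, S0859 and CFTRinh-172, respectively. Replicates will be averaged within donor and medium, and the paired difference between media will be reported with a 95% confidence interval. Absolute current changes will accompany the percentages.

Early readings and decay fits would require more care, because S0859 initially produces a passing rise in these cultures, thought to involve calcium-activated chloride channels. Every value here is taken at a final, stable level, after such a rise has subsided, and no rate is being estimated. The plateaus will therefore be used as recorded, without CaCCinh-A01 or subtraction of a CFTR-blocked trace.

The outcome will be described as the additional fraction inhibited by S0859 after bumetanide. Current that remains will not be labelled independent of bicarbonate, since carbonic anhydrase continues to supply that ion inside the cells.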